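# Freezing and diluting crayfish alarm cue

Crayfish antipredator assays usually use a freshly killed donor each day, because freezing is thought to inactivate alarm cue. However, cut-site rinse from northern crayfish (*Faxonius virilis*) still makes conspecifics move less after about a month at −20°C. Freeze the rinse instead of killing donors daily, and dilute it to get more doses per donor. Results differ between labs, so check it in your own animals first.

After a day frozen, undiluted rinse works as well as fresh, although so strong a dose could hide lost potency. Month-old rinse diluted to roughly one donor per 10 L works about as well as undiluted thawed stock, while the response disappears at around one donor per 100 L.

One guess is that protective compounds in this species or in wound rinse preserve the cue. Alternatively, freezing may destroy much of it and simply leave enough to work. Checking your working dose is useful either way.

1. Euthanize the donors and cut across the palm of each claw and between abdominal segments 1–2, 3–4 and 5–6. Flush both faces of every cut with 10 mL of water each, giving 100 mL per donor, and filter.
2. Start by pooling at least three donors, including both sexes. One pool gives active cue and keeps the donors constant, but whether it makes responses more consistent isn't established.
3. Freeze daily aliquots immediately at −20°C for up to about a month. The number of animals saved depends on how many testing days the batch covers.
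4. Thaw an aliquot, dilute it roughly tenfold to a hundredfold (one donor per 1–10 L), and use it within 3.5 hours. Add 20 mL per 10 L of tank water.

This approach is known to hold for laboratory movement assays using cut-site rinse in one northern crayfish population. It isn't established for other populations or species, pure hemolymph, whole-body crush, longer storage, refreezing, predator learning or fieldwork. Fresh cue remains the right default in those cases until you validate frozen cue.

Before committing, compare thawed rinse at your planned dilution and storage time with water and equally diluted fresh rinse, scoring each animal's time spent moving against its own baseline. Add food odour before both the baseline and test periods to keep animals active. If neither rinse works, revisit the dose and assay. If thawed rinse is weaker, dilute it less or stay with fresh. If it matches fresh and outperforms water, run the experiment on frozen stock.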